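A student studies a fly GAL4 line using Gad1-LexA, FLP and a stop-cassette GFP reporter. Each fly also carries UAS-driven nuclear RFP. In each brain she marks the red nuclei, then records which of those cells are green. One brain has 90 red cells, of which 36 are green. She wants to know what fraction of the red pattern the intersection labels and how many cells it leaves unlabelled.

Question 1. Most people would first divide 36 by 90 and subtract 36 from 90. What does that assume, and when does it fail?

Answer. It assumes that all 36 cells belong to the counted parent pattern. This can fail when parent and intersection totals come from different genotypes with different reporters. The intersection may then include many outside cells, which inflate the fraction and shrink the remainder.

Question 2. Could outside cells have entered this student's count?

Answer. They could not. Both labels were scored in the same brain, and she checked for green only among cells already marked as red. Any green cell outside the red pattern was never counted, so the 36 are necessarily among the 90.

Question 3. What should she report?

Answer. She should use the ordinary arithmetic. In this brain, the intersection labels 36/90, or 40%, of the red pattern and leaves 54 cells unlabelled. She should repeat the calculation for each brain and give the mean, spread and number of animals.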